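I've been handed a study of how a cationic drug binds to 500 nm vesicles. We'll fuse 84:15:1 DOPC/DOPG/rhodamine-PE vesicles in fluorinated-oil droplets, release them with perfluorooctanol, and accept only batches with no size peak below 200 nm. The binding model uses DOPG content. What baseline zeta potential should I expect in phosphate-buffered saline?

Leftover unfused vesicles are the usual worry, but the size criterion covers that.

Less obviously, I'm predicting from the input while measuring only what gets harvested. If some constituents are harder to harvest, the rest loom larger. Lung washes can make very damaging fibres look mild, perhaps because immune cells stay trapped in the worst tissue.

My stragglers are DOPC and dye, possibly held in the oil. Losing them concentrates the DOPG, so I'd attribute the drug's binding to too little charged lipid.

Their retention is known to be about a third of DOPG's. I should therefore expect 33–40% DOPG and around −30 mV, against −18 mV for the starting vesicles. To aim for 15%, I'll measure retentions by LC-MS, divide the target fractions by them and renormalise, probably arriving near 5.5% starting DOPG. That remains a prediction, so I'll analyse the finished vesicles and put their measured composition into the model.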